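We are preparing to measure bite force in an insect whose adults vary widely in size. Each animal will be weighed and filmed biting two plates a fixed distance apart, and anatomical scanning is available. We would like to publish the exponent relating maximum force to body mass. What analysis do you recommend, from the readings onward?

Data like these come from jaws of different lengths closing on an object of one thickness, which short jaws generally must open further to grip. Force depends on opening angle, so posture can enter the exponent. In one species of leaf-cutter ant, large workers do bite at narrower angles on average, and correcting for it alters the scaling. Plot angle against mass to see whether your insect behaves likewise.

Begin by standardising forces for misalignment with the sensor, the sensor's leverage and the position of the bite.

Unless you can measure every individual's peak directly, model it. One way is to scan an animal for each size class and group it with eight or more others within about 25% of its mass. Obtain fibre length L at each angle from the anatomy, describe stress as σmax·exp[−β(1−L/Lopt)²], and fit the angle where L reaches its optimal length, Lopt. Choose peak stress σmax and shape β to suit your species.

Give most of your attention to fitting three alternatives. Let all sizes share an optimum, then let each class have its own, then share the optimum while stress or shape depends on size. You need the third because a fit that can adjust only the optimum may turn other muscle differences into an apparent shift. Even in the ants, a real shift remains an open question.

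For each alternative, divide every force by its modelled fraction of peak and regress the logarithm on log mass. The exponent rises if larger animals are assigned smaller fractions, and falls if the reverse holds. Also calculate each model's error on bites excluded from fitting.

Publish one exponent, from the simplest model that predicts best, when the alternatives agree or when a clear winner has its peaks within your sampled angles. In any other case, publish the range, and record small and large animals on both sides of the peak before writing that the optimum shifts.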